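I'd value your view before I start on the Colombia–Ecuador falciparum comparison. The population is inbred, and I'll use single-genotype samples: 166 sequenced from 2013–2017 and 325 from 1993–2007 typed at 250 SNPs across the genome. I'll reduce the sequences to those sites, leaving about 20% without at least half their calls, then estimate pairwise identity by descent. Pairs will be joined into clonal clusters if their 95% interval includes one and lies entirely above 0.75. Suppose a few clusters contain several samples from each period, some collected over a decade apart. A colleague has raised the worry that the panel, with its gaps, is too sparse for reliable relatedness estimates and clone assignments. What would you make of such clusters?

Let's start with what it would take to call a false clone. Suppose, roughly, that unrelated parasites here differ at 30% of the panel's sites. With 250 calls we expect about 75 mismatches, and with 125 about 38. A pair sharing three quarters of its genome by descent would show about 19 or 9, whereas clones should show almost none. Linkage widens those spreads, and inbreeding supplies more close relatives, but we still have useful separation. Sparse panels struggle much more with fine distinctions among distant relatives.

Now we add the gaps. Fewer shared calls generally widen the interval, and we require its lower end to clear 0.75. A poorly typed pair therefore tends to fail the rule, so we mostly lose true links. The exception is a pair with very few shared sites that all happen to match, where a bootstrap interval can look too tight. Such a sample could also bridge two separate clusters. But about 80% of the sequenced samples retain at least half their calls, and to explain away a cluster with several members from each period, we would need essentially all its links across periods to be of that weak kind. That is unlikely, and we can see it directly from the number of shared sites behind each link.

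So I would read these clusters as clonal or nearly clonal lineages that persisted for over a decade. That makes biological sense, because where transmission is low and most infections carry one genotype, parasites usually self in the mosquito and haplotypes pass on intact. Your colleague's worry may affect the membership of a few poorly typed samples, but it shouldn't overturn that reading. We can go ahead, describing the lineages as indistinguishable at the panel's resolution, since they may still differ by new mutations or short recombined segments.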